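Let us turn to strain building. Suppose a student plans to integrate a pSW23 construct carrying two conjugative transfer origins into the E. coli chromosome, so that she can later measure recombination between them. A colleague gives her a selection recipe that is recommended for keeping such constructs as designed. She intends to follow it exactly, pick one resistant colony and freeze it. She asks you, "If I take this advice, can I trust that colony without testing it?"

No, she cannot. The recipe is to select at 10 µg/ml chloramphenicol from the very beginning, and she should follow it, but most of her integrants will still be altered.

Here is what happens. A mobile element from the host, IS10, lands just upstream of the resistance gene, cat, and lengthens that region by 1.3 kb. The segment holding her two origins stays the same length, so examining it reveals nothing. Chloramphenicol drives the buildup of the altered form, though whether it only favors those cells or also provokes the jump is unsettled.

At 40 µg/ml, she should expect essentially every integrant to carry IS10. At 10 µg/ml, only about a third will be free of it. Pick blindly, then, and you lose about two times in three.

So she should pick a dozen or so colonies and run PCR across the cat promoter, with the starting construct alongside. A product 1.3 kb too long disqualifies a colony, and sequencing it confirms IS10. She freezes a clone with the normal product and keeps it at 10 µg/ml in both plates and broth.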